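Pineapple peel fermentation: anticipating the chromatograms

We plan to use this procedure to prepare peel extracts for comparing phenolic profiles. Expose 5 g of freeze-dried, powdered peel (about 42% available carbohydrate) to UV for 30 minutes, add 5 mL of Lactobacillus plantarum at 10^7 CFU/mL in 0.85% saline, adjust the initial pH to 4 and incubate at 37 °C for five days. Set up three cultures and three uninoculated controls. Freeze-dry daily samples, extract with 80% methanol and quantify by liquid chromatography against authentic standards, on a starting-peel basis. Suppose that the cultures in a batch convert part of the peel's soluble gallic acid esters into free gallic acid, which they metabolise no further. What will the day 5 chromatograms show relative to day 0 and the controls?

Hydrolysing the esters releases gallic acid, which will accumulate because the cultures do not consume it. Both forms extract into 80% methanol, and reporting on a starting-peel basis prevents loss of dry matter from inflating their concentrations.

With this much carbohydrate and so little water, the cultures may acidify further and their water activity may drift, slowing growth and enzyme production. That would affect how much ester is converted and how soon the daily values level off, but it would not reverse the conversion. Gallic acid is stable in mild acid, and chemical hydrolysis of its esters is slow at pH 3 to 4 and 37 °C, so acidity should neither erase nor imitate the change.

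The day 5 cultures will therefore show a larger free gallic acid peak and smaller, but still present, ester peaks than either day 0 or the controls, which should stay close to their starting profile. In molar terms, the gallic acid gained should roughly match the galloyl groups lost from the esters.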